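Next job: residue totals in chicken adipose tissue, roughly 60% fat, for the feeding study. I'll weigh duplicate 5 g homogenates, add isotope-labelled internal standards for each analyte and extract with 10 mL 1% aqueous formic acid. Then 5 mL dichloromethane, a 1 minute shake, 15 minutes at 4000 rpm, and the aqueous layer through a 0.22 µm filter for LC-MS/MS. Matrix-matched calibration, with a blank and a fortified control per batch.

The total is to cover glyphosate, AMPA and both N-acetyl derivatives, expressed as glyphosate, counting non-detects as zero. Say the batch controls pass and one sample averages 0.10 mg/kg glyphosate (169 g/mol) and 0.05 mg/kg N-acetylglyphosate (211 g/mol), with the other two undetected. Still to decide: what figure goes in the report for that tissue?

If the reported total were wrong despite passing controls, one candidate would be loss during the dichloromethane wash. Glyphosate, AMPA and their N-acetyl derivatives are very polar phosphonic acids that remain charged in dilute formic acid, so partitioning into dichloromethane or dissolved fat should be negligible. Some could be trapped in the protein layer, but each labelled standard is already present and would be lost in the same proportion. Loss severe enough to compromise detection would show in the internal standard signals and the fortified control.

The step those controls cannot see is the release of incurred residue, since a spike added to the homogenate may be more accessible than residue enclosed in fatty tissue. For this to matter, an appreciable fraction would have to stay out of contact with the extractant. These compounds reside in the tissue's water, however, and homogenisation opens that compartment while dichloromethane dissolves the surrounding fat. A large hidden fraction is unlikely.

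What remains is the conversion to a common basis. N-acetylglyphosate contributes 0.05 × 169/211, or 0.040 mg/kg as glyphosate. Adding 0.10 mg/kg of parent and zero for the two non-detects gives 0.14 mg/kg. No further recovery or fat correction is needed.

The report should give 0.14 mg/kg total residue, expressed as glyphosate, in adipose tissue as weighed. It should note that AMPA and N-acetyl-AMPA were not detected and were counted as zero, with their detection limits stated.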